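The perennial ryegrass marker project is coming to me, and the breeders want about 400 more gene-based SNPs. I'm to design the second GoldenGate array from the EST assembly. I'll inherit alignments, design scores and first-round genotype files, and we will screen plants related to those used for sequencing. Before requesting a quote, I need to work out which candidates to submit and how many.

The way a contig missed the first time can predict its next yield. In Atlantic cod, contigs with a failed assay remain about as productive as untried ones, at roughly one marker from two assays. Contigs with a monomorphic result give roughly one from three. If I binned both I could lose good candidates, and if I retried both freely I could overspend. This is known for one cod array, so in ryegrass it is a starting assumption to check.

First, I'll retain designable SNPs covered by at least four reads, with the minor allele above 25%.

Next, I'll tag their contigs as untried, failed or monomorphic. Any SNP already confirmed to vary in our breeding material escapes a penalty for a monomorphic neighbour. Nor will I mark its contig down because that SNP is fixed in some distant accession.

Then comes the choice that matters most. Untried and failed contigs go in first, on equal terms, with a new SNP on each failed one. Monomorphic contigs go to the back.

For 400 markers, that suggests about 800 assays. I'll allow three per marker for required genes on monomorphic contigs, and nearer four for anything the breeders hand-pick by annotation. I won't assume these rates for third attempts.

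Finally, I'll compare markers per assay among the three groups, using the inherited genotypes if they include enough second attempts, or this array otherwise. I need about 150 assays per group so that scatter doesn't bury a gap. Similar yields mean I can ignore history, and failed contigs stay in if they match untried ones. If monomorphic contigs lag, I'll repeat the comparison matched for depth, minor-allele read count and design score. That won't reveal a cause, but a persisting gap keeps them last, while a vanished one means ranking on those measures.

I'll request a quote covering about 800 assays from untried and failed contigs, plus 150 from monomorphic contigs if the check needs them.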